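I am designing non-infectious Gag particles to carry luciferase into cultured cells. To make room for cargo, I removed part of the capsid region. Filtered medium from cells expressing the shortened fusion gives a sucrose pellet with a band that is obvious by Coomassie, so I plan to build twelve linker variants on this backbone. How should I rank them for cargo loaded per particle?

Most people would start by dividing pellet luminescence by pellet Gag. That assumes the backbone makes particles, yet assembly-defective Gag can pellet abundantly, probably on shed membranes. Before cloning, fix producer cells at about 48 hours for thin-section electron microscopy, alongside full-length Gag and empty vector, in independent transfections. Look for spherical buds and free shells roughly 100 nm wide. If you see only dense membrane patches, image the pellet, and change backbone if it also lacks particles. How often bands mislead is unknown, so rank linkers only after seeing shells.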